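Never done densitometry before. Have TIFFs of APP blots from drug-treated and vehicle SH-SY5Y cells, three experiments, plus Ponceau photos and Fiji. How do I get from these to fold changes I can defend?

Divide each background-subtracted APP signal by its lane's Ponceau signal, then compare drug with vehicle on the same blot.

- Use the original TIFFs and check for saturation (255 in 8-bit images, usually 65,535 in 16-bit). Clipped bands need a shorter exposure.
- Under Analyze, Set Measurements, select area and mean gray value. If bands are dark on light, invert a copy.
- Draw one rectangle that fits the largest APP signal and move it across the lanes, pressing M each time. Include both mature and immature bands, around 100 to 130 kDa, and measure them separately too if their balance shifts.
- Measure a blank area beside each band, subtract its mean and multiply by the box area.
- Repeat for Ponceau with a tall box spanning most of each lane, using the inverted green channel of color photos.
- Divide APP by Ponceau, average any replicate lanes and calculate drug over vehicle for each experiment.

Your n is three. Run a one-sample t-test on the log2 fold changes against zero, and plot all three points with the geometric mean and 95% confidence interval, which may be wide.

Save your boxes in the ROI Manager and keep the uncropped images. To show that both signals are linear, blot a twofold dilution series of leftover lysate spanning your usual load.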